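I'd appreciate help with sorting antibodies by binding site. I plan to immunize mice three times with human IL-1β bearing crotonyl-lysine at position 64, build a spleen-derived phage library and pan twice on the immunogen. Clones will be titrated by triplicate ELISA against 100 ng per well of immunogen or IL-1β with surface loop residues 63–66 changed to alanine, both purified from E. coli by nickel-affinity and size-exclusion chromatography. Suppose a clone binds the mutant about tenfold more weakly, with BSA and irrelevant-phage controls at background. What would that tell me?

The comparison begins with two proteins folding in E. coli. Four alanines could in principle disturb the mutant's fold and weaken binding at distant sites. However, IL-1β is a stable β-trefoil, and substitutions in a surface loop usually have local effects. Grossly misfolded material would tend to stay in the insoluble fraction or separate as aggregate during size exclusion. To explain a tenfold shift, roughly nine-tenths of the purified mutant would have to lose a distant epitope, or that epitope would have to be substantially distorted throughout. Neither is likely for a soluble monomer eluting at the normal position.

The proteins next adsorb to the plate, where some is washed away and some partly unfolds. They are nearly identical and applied at equal mass, so coating differences should be modest compared with tenfold. Any clone from the panel that binds both equally would confirm comparable coating, and would also support the fold if its epitope is conformational.

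Finally, the phage encounters two differences in the mutant: the original side chains at 63–66 are gone, and so is the crotonyl group. Losing either could weaken binding. Both lie at the same site, so this limits the chemical interpretation without undermining the sorting. The background controls make general phage stickiness an unlikely source of signal.

The clone most likely recognizes an epitope that includes or closely adjoins residues 63–66, and it belongs in the loop-directed group. Its residual binding is consistent with further contacts outside those residues, and the tenfold figure is an apparent ELISA shift rather than a measured affinity ratio. The result does not establish crotonyl specificity, which would require a comparison with unmodified wild-type IL-1β.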